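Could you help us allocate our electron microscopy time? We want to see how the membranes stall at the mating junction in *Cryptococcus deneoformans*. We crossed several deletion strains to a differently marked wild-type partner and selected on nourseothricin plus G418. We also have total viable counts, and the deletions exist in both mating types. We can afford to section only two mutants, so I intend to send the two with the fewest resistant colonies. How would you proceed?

A double-resistant count is the product of cell fusion and subsequent outgrowth. Your lowest scorers could therefore have perfectly open junctions. Although this species can form dikaryons, its nuclei often merge early, and losing KAR5 from just one parent can cost roughly two thirds to three quarters of the colonies with cell fusion intact.

Choose your samples this way.

1. Run wild-type, one-mutant and two-mutant crosses together, adding platings with three to four times more cells.
2. Calculate R, the dilution-corrected ratio of resistant to total colonies, relative to wild type.
3. Most importantly, label one parent fluorescently and inspect about 100 pairs joined by conjugation tubes at 24 hours. The fraction with signal in both cells, relative to wild type, is F.
4. Section the two mutants with the lowest F, using the crosses that show the defect.

Set aside candidates with low R and normal F for nuclear imaging. Their relative outgrowth is roughly R/F if pairing is unchanged, although arrest remains an inference until you watch individual products.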